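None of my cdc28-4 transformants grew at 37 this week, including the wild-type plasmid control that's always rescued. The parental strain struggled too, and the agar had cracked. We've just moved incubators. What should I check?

Suspect the new incubator, which is probably running hot and drying the plates. Even a degree or two extra can defeat rescue.

1. Put a calibrated thermometer in water on your shelf overnight, ideally with a logger to catch overshoots.

2. Reduce drying by using fresh, thick plates (25 to 30 ml) in a loosely closed box with damp towels, away from the fan.

3. Restreak from stocks or permissive plates at 25, 34 and 37, including a true CDC28 strain, since a cdc28-4 parent should fail at 37 anyway. Put duplicates in a trusted incubator.

Growth only in the trusted incubator confirms the diagnosis. Failure even at 25 points to the medium, while failure of just the rescued control at 37 in both means trying fresh transformants with verified plasmid.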